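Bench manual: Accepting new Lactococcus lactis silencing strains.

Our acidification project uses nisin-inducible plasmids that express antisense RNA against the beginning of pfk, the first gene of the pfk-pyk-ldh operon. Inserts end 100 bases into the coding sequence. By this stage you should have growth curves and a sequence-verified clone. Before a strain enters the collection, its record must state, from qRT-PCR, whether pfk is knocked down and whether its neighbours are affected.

The customary design puts both primers downstream of the insert to avoid detecting the antisense. It assumes that the entire transcript disappears. If only the paired region is depleted, a well-silenced strain will fail inspection, however many downstream products you test.

1. **Base acceptance on a product that spans the end of the targeted region.** Site the forward primer at roughly +10 to +30 and the reverse between +160 and +200. Message broken between them gives no product, and the construct lacks the second site. Two internal primers would amplify the construct and hide the loss.
2. Design further products at about +250 to +370 and within pyk and ldh. Their job is to map the extent of depletion.
3. Pair a primer in the vector's transcribed portion with one in the insert, so that you can recognise failed induction.
4. Collect cultures with and without nisin, both soon after induction and several hours later, because silencing may wane.
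5. Remove DNA with DNase and prepare cDNA with random hexamers. The PCR primers supply the specificity, so one batch covers all assays.
6. Test the spanning pair on plasmid free of chromosomal DNA and on empty-vector cultures. Require negligible product from the former and no nisin response in the latter.
7. Combine induced and uninduced RNA equally before reverse transcription. A signal below their arithmetic mean, in linear units, warns that antisense is suppressing the assay and exaggerating knockdown.
8. Enter 2^(−ΔΔCt) for each product on its own line, since averaging would blur a local loss. ΔΔCt is the target-minus-reference Ct with nisin, less that without.
9. Record a fall in the spanning product alone as local depletion. Flag falls in pyk or ldh, which could affect acidification. If antisense is present and nothing falls, measure phosphofructokinase activity to test for a translational block.

The positional effect rests on little evidence and is not seen everywhere. Check whether the two pfk products diverge in your strain, and note the answer.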